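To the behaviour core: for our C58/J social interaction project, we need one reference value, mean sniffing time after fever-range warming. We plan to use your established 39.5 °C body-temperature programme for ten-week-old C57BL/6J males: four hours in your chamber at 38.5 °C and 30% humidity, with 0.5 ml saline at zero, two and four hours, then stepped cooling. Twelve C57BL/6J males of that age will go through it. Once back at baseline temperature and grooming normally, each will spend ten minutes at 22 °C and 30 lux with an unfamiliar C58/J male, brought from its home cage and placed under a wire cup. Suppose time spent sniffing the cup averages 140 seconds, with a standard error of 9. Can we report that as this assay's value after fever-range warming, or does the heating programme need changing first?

The main concern would be a heating programme applied to animals for which it was not established. Strains can differ in thermoregulation, so settings that hold C57BL/6J mice at 39.5 °C might overheat or underheat C58/J mice. Here, however, the warmed animals are C57BL/6J males of exactly the age for which the programme was developed. The C58/J male comes from its home cage and never enters the chamber, so its heat tolerance is irrelevant.

A chamber at 38.5 °C for four hours could also cause dehydration or exhaustion, making sniffing a measure of malaise. The established programme includes saline and stepped cooling, and testing waits until temperature and grooming are normal. Nothing stated suggests heat injury. Any subtler aftereffect of warming belongs to the condition being measured, and 22 °C with 30 lux is an ordinary, mild test setting.

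The stimulus strain could matter, since C58/J mice show low sociability and repetitive behaviour that might alter how much interest they attract. The cup limits their ability to initiate contact, though, and a C58/J partner is part of this assay's definition. It therefore determines what the value describes without biasing it.

The absence of an unwarmed group or an empty cup would matter for a claim that warming changes sociability, or that the sniffing is specifically social. The request is only for mean cup sniffing time after warming, which needs neither comparison. Twelve animals with a standard error of 9 seconds give a 95% confidence interval of about 120 to 160 seconds, adequate for a descriptive reference.

The heating programme can be kept unchanged with high confidence. The value should be reported as 140 ± 9 seconds (mean ± standard error, n = 12) for ten-week-old C57BL/6J males investigating a cupped, unfamiliar C58/J male for ten minutes after recovery from fever-range warming.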